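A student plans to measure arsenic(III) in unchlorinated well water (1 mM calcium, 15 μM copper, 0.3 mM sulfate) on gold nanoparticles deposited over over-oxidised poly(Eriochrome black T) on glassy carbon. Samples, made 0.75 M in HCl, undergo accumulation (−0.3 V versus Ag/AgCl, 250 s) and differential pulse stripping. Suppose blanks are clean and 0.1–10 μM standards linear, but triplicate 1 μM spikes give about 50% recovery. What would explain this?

Copper interference is the most likely explanation. At −0.3 V, copper(II) deposits on gold alongside arsenic, and here it is in 15-fold excess over the spike. It competes for gold sites and can form copper–arsenic intermetallics, reducing the normal arsenic peak, while its own stripping peak lies close enough to distort the baseline. Copper-free blanks and standards would reveal none of this. Calcium and sulfate are electrochemically inactive under these conditions.

To confirm it, add 15 μM copper to a 1 μM arsenic standard and look for similar suppression. Then remove copper from samples with a chelating resin before acidification and recheck recovery. Standard additions help only if the peak remains resolved and linear.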